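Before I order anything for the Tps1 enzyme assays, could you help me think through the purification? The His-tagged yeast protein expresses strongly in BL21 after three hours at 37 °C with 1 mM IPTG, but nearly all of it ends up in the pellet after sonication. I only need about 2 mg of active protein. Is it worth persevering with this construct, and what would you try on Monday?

Yes, persevere. Fast expression at 37 °C often produces inclusion bodies, and even a small soluble fraction could give you 2 mg.

On Monday, grow 50 ml cultures from an overnight starter to OD600 0.6, cool to 18 °C, and induce overnight with 0.05 or 0.2 mM IPTG. Lyse in 50 mM HEPES pH 7.5, 300 mM NaCl and 10% glycerol with lysozyme, sonicating on ice. Check lysis under the microscope, since unbroken cells also pellet.

Compare supernatant and pellet on a gel, and try the supernatant on a little nickel resin, which can reveal faint soluble protein. If the eluate is active, scale to 1 or 2 litres.

If it stays insoluble, try an MBP fusion or GroEL/ES coexpression, then expression in yeast. Leave refolding until last.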